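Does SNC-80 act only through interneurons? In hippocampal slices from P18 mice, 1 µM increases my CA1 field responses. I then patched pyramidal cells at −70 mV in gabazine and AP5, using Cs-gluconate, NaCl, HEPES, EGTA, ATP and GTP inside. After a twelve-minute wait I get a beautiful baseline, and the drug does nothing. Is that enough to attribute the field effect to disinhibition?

No, because you changed two things: you blocked inhibition and you dialysed the cell. Dialysis removes polyamines that hold back calcium-permeable AMPA receptors, even at −70 mV. EPSCs can more than double during your wait and then level off. Since δ agonists apparently lift the same block, their effect is lost.

Add 100 µM spermine to your internal and alternate with cells lacking it. Start stimulating at break-in, then divide the mean EPSC at 10–15 minutes by the mean over the first 30 seconds. With spermine, this should be close to one. Apply SNC-80 to an unpotentiated pathway and measure 10–20 minutes later. An increase of roughly half is plausible, although findings are mixed across labs, so rely on your own comparison.

Also repeat the field experiment with and without gabazine, since those cells keep their polyamines. An effect that vanishes in gabazine does suggest disinhibition. This control is especially important if you try µ agonists, whose direct action is contested.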